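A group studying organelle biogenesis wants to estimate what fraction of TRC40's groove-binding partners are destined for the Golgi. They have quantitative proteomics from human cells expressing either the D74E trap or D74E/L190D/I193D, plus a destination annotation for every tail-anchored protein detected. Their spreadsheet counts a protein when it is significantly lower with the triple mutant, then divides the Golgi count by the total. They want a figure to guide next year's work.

Classify the retained proteins with D74E/L190K/I193K before calculating the fraction. The reason follows from how a protein enters the count.

Let T be the number lost with aspartates, of which G are Golgi proteins. The spreadsheet reports G/T. But aspartates can shift the groove's selectivity, and golgins with a central transmembrane histidine remain bound or increase. If M groove binders are missed in this way, and m of those are Golgi proteins, the proper fraction is

(G + m)/(T + M).

When the missed proteins are mostly golgins, G/T is too low. More replicates cannot remove that bias.

To estimate M, inspect the retained proteins' segments for central histidines, disregarding pathway redundancy. Then test all retained proteins with the lysine mutant, dividing client by bait, comparing with D74E and confirming by blot. Count those lost with lysines as probable groove binders. List those retained by both separately, since they may bind another way.

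Do not count a protein on its histidine alone. That clue rests on a few golgins, and establishing its role requires mutating the residue.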